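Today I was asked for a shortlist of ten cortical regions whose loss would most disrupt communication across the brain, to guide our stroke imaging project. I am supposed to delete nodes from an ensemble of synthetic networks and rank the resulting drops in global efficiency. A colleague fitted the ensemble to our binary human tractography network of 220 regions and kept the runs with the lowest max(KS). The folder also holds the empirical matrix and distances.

A rushed shortlist could name regions that are hubs only in the simulation. Deletion effects depend on hubs and shortcuts, and the selection score says little about where those are. With lengths held similar, relocating short edges worsens max(KS) more than relocating long ones, mostly by disturbing clustering. It is the long ones, however, that do more to change hub identity.

Before deleting anything, I'll ask what proportion of real edges each synthetic network contains, splitting at 30 and 90 mm. The longest band matters most here. I'll also count the proportion of generated edges in each band that are absent from the data, since invented shortcuts could make an ordinary region look essential.

Then I'll calculate the Spearman correlation between synthetic and empirical degree. If I can get individual networks at this parcellation and density, agreement between people will be my benchmark.

Should long edges and hubs prove misplaced, I'll run the deletions on the empirical network and explain why the ensemble cannot support a regional list. Averaging more runs would not remove a bias that they all share.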